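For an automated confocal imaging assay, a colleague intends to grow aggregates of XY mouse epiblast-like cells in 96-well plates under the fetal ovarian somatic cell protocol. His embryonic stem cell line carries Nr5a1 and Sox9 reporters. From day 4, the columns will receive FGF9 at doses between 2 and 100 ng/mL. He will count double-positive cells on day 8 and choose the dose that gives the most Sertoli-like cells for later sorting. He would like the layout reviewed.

He should replace the FGF9 series with a comparison of 20 μM IWR1 against vehicle, starting on day 4. XY cells become female-like under the ovarian protocol, with high Foxl2, incomplete Amh induction and almost no Sertoli-like cells. FGF9 makes no notable difference across his proposed range, so he would be choosing among poor wells. IWR1, a WNT inhibitor, shifts the cells toward a male fate.

Up to day 4, counted from aggregation, he should follow the existing protocol. That includes 14 μM CHIR99021 for the first two days, when WNT activation is still needed to induce Nr5a1. KnockOut Serum Replacement can be 10% or 15%. Only anecdote favors the lower amount, so he can simply use one level throughout.

On day 4, every well should receive BMP4 at 20 ng/mL and FGF9 at 2 ng/mL, with IWR1 in half the wells and matched vehicle in the others. He should not substitute another WNT inhibitor from the freezer, since it may or may not work here. He can expect Nr5a1-high, Sox9-high cells to emerge by day 6 and become more numerous by day 8.

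On day 8 he should count those cells, but the images alone can overestimate Sertoli cells. A related Pax8-positive lineage expresses both markers, and his reporters cannot tell the two apart. He should therefore reserve wells from each condition, isolate Nr5a1-positive cells, and measure Amh and Foxl2. Success means more double-positive cells, more Amh and less Foxl2 than with vehicle.

Even successful wells will contain a mixture, so his later sort should collect PDGFRα-negative cells that are high for both reporters. If the markers fail to move, he should check Nr5a1 induction and the IWR1 dose. If they move as described, he should make IWR1 the standard condition for the assay.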